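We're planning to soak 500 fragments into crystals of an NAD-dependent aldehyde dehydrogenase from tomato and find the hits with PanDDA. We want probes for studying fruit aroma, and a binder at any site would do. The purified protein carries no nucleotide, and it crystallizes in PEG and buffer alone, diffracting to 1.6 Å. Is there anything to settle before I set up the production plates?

First find out what NAD does to these crystals. An empty cofactor site can leave loops disordered and flood PanDDA with false events even at high resolution. Whether your enzyme behaves that way is unknown, so collect a few apo and NAD co-crystal datasets and compare density and B-factors around the site.

If the apo loops are ordered and consistent, try an apo pilot. If both forms are disordered, try another construct or crystal form. If NAD orders the loops, or you cannot make the comparison, grow your production crystals with NAD.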